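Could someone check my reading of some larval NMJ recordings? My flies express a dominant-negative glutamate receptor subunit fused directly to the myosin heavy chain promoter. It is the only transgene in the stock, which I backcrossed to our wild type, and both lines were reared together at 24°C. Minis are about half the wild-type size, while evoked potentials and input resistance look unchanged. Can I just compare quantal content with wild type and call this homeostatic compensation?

Yes, wild type is the right reference here. That comparison becomes misleading when expression depends on a muscle Gal4 driver, especially with warm rearing, because the driver alone can reduce mini size and push quantal content up. Your construct runs directly from a muscle promoter and is the only transgene present. There is no Gal4 to shift the baseline, so there is no driver control to add.

Go ahead with the standard analysis. For every junction, divide the average evoked potential by the average mini, then compare the two genotypes. With minis at half their normal size, complete compensation predicts about twice the quantal content and an unchanged evoked response, which fits your description. The similar input resistance also argues against leakier muscle as the reason for the small minis.

You don't need a cooler repeat either. That is called for when compensation seems to fail after rearing at around 29–30°C, whereas yours is working at 24°C. Report mini amplitude, evoked amplitude and quantal content with confidence intervals, and describe the result as homeostatic compensation.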